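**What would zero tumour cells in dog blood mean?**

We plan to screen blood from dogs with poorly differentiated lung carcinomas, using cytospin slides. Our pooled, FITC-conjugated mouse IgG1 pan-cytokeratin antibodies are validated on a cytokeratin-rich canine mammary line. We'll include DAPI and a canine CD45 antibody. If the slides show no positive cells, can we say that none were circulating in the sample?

**Best answer**

Species cross-reactivity is the obvious worry, but your canine validation answers it.

That validation, though, used a generous responder, and conditions adequate for one of those can leave a weaker one indistinguishable from background. Yeast CORVET, a membrane-linking complex, looks inactive on vesicles made for its relative HOPS, yet works given much more of one signalling lipid.

Your mammary line is HOPS, and the lung cells may be CORVET. Direct conjugates can miss about 90% of cytokeratin-poor human tumour cells. For dogs that is only a suspicion, but it makes a zero inconclusive.

Recognising many isoforms doesn't guarantee enough fluorescence. Stain matched aliquots of a dim canine line directly and indirectly, the latter with unlabelled primaries at about 5 µg/mL, then Alexa Fluor 488 anti-IgG1 at 10 µg/mL. Choose a CD45 antibody that this secondary cannot bind. If brightness is limiting, indirect counts should rise while unspiked blood stays negative, and you should screen that way.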